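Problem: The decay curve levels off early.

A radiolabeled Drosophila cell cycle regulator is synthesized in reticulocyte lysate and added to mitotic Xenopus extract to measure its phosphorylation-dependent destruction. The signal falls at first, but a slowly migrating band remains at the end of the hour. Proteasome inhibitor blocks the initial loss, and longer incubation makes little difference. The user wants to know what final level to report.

The plateau may be inflated. Phosphates added during translation can speed the protein toward a hyperphosphorylated state that resists destruction, so waiting longer will not help. Incubate part of the translation with bead-bound alkaline phosphatase for 30 minutes at 37°C. Pass this and an untreated part through separate desalting spin columns, which remove the beads and keep phosphatase out of the extract. Assay both in the same extract, counting all bands relative to time zero. If treatment delays the upper band and lowers the plateau, use treated substrate. Evidence comes from a single protein, so omit treatment if nothing changes.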